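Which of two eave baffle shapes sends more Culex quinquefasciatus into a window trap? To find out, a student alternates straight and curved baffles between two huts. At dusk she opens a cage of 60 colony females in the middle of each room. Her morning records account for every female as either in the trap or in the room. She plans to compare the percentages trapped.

**When can such percentages mislead?** They can mislead when mosquitoes enter freely, because baffles may reduce room numbers and inflate the share without increasing capture. Evidence across labs is inconsistent, so inspect trap and room counts in any such work.

**Does that apply here?** It does not, because every female starts indoors and the total is fixed.

**How should she proceed?** She should compare the proportions trapped out of 60 as planned, with confidence intervals, allowing for hut and night. A higher percentage here means more mosquitoes caught.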